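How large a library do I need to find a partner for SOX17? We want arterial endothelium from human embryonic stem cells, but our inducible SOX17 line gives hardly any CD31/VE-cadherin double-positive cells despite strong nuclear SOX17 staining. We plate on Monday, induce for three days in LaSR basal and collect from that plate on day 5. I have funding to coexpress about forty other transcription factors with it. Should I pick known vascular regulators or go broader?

Your cells stay on the same plate from seeding to collection, which can make SOX17 appear to need a partner. Replating sparsely on day 2 can raise VE-cadherin positivity from a few percent to nearly half, with no extra factor or longer induction. Requiring CD31 hides even more, because SOX17 alone induces little of it. Establish the baseline before ordering a library.

1. Start induction near 10% confluence, with near-confluent wells for comparison.
2. Run LaSR basal, mTeSR and plain DMEM/F12 side by side, fixing maintenance medium and added growth factors. Medium can shift ETV2 conversion about threefold, favoring DMEM/F12 without insulin, but SOX17 may have other preferences.
3. Most importantly, add a replated arm in every medium. Lift cells with Accutase on day 2 and seed about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline. Bracket that density, and retain undisturbed and uninduced wells.
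4. In replated cells, try three, four and five days of induction, expecting a smaller gain. Titrate doxycycline, including 500 ng/mL and above.
5. Then add 25 ng/mL FGF2 from day 2, chiefly to bring up CD31. VEGF and EGF do little for that marker, and FGF2 is not known to substitute for passaging.
6. Compare E8 with TeSR for maintenance, since E8 can improve later conversion.

Read VE-cadherin, CD34 and CD31 separately. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). Confirm the best condition in a second line, checking acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

That confirmation matters because the replating evidence comes mostly from one line, and the mechanism is unsettled. If SOX17 stays weak across media, densities and durations, a partner search becomes reasonable. Screen those candidates across media, with and without replating, too.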